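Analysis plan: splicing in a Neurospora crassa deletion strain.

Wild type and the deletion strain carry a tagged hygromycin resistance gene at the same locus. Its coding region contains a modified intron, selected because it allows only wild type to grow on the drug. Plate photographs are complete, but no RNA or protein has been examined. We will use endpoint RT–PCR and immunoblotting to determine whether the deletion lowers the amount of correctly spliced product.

**Rationale.** Resistance may need less product than a visible band does. The existing reporter could therefore look almost wholly unspliced in both strains and understate the defect.

**Calibration.** We will first measure its wild-type output and retain it for all assays if the signal is clear. Otherwise, we will build a series with branchpoint to 3′ splice site distances of 12, 16, 21 and 30 nucleotides, avoiding nearer acceptor sites. These starting distances come from fission yeast and may not transfer, so every construct will be tested in both strains with every assay.

**Construct choice.** Plates will use a weak reporter that separates growth. Gels and blots will use an intermediate reporter with wild-type product well above background and clearly less in the mutant. Growth of both strains on hygromycin will not disqualify it.

**Controls and reporting.** An efficient construct will accompany every run. If it works but both test lanes lack spliced product, we will record the comparison as below detection and move to a stronger reporter. All constructs will be reported together.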